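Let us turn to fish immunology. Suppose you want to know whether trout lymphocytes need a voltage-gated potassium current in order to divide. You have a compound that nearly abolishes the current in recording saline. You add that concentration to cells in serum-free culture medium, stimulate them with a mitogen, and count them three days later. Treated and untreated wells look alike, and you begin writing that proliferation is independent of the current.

First, take medium from the treated wells and find out whether it blocks the current. Apply it to voltage-clamped cells, with drug-free medium as your control. Percentage block is 100 × (1 − current with drug / current without drug).

Why bother? Your calibration describes the compound in saline. In culture medium a blocker can lose much of its effect within minutes, even without serum. Those lymphocytes may have been dividing with their channels working.

To find a usable dose, prepare concentrations from the saline dose to several tens of times higher. Test each in fresh saline, after fifteen minutes in medium, and after three days with cells. Then repeat the counts over a series reaching a dose that still blocks strongly on day three. Check higher doses against cells that lack the target but carry related channels, and try a second blocker.

The evidence for this loss is narrow, so there is no standard multiplier. If your original dose holds up, keep it. Until you have verified block, however, those equal counts are inconclusive.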